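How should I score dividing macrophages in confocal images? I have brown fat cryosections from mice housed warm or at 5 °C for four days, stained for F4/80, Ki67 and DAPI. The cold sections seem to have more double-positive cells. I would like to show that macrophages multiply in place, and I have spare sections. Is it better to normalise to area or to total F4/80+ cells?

An F4/80+ outline in cold brown fat can belong to a macrophage or to a monocyte-derived dendritic cell, a population that expands in the cold. Single-cell data place cycling mainly in dendritic cells, so either denominator could credit macrophages with another cell's division. An isotype control will not help, since the antibody is binding its proper target.

Stain your spare sections for CD64, MerTK, CD11c and MHCII alongside F4/80 and Ki67, in sequential rounds if necessary. Add markers to exclude eosinophils and monocytes. Score CD64+MerTK+ cells as macrophages and remaining CD11c+MHCII+ cells as dendritic cells, with CD11b and CD209a marking the monocyte-derived subset. Use z-stacks to assign each nucleus to its cell.

Then report each type's density, Ki67+ fraction and share of the double-positive cells per mouse. Claim macrophage proliferation only if their own fraction rises, ideally confirmed by a two-hour EdU pulse. Your present images describe "F4/80+ myeloid cells".

The dendritic cell explanation rests on RNA from one depot and one cold time point, so let your restaining test it.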